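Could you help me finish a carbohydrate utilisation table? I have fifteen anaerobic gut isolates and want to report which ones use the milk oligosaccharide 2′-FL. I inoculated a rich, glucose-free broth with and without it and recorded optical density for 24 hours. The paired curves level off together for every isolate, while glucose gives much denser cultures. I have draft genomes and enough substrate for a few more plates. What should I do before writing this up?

Spend the remaining substrate on a second basal medium, and find out whether the sugar is consumed. More replicates in the same broth would preserve any bias that broth introduces. Certain clostridia look negative on 2′-FL in Reinforced Clostridial Medium although they ferment it in yeast-Casitone medium. Your glucose cultures cannot exclude this, since oligosaccharides require extra enzymes or uptake systems. The evidence is limited to one species and sugar, so treat the repeat as an open question.

**Prepare both media.** Make your current broth and yeast-Casitone, which is YCFA without fatty acids. It contains 10 g/L Casitone and 2.5 g/L yeast extract, with bicarbonate, cysteine, salts, haemin and vitamins. Test 1% 2′-FL in each, alongside no-sugar, glucose, uninoculated and known-user controls.

**Record growth for 48 hours.** This allows for late starters. Subtract each no-sugar curve area from the matching 2′-FL area, and see whether the difference exceeds replicate variation.

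**Analyse all supernatants.** Spot them for thin-layer chromatography next to uninoculated medium, 2′-FL, lactose and fucose. Replacement of 2′-FL by both smaller sugars establishes only cleavage, while residual fucose alone suggests that the lactose was used. Also measure acids such as acetate and butyrate against the no-sugar cultures.

**Consult the genomes before making a third medium.** In persistent negatives, look for an intact GH95 fucosidase, its secretion signal, and a fucosyllactose transporter complete with binding protein. Change the medium again if the enzyme is predicted to be secreted or is accompanied by the transporter. An internal enzyme with no import route gives little reason to blame the broth.

**Fill in the table strain by strain.** Enter "user", with medium and extent, when depletion accompanies extra growth or fermentation anywhere. Enter "use not detected", with conditions, when substrate remains intact across media and the known user consumes it. Until then, your entries are "undetermined".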